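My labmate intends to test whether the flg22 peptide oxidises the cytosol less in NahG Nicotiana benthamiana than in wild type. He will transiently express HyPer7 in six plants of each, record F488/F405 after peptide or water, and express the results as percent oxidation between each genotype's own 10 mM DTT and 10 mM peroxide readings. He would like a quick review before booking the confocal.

This calibration could produce the very result he is looking for. DTT lowers the HyPer7 ratio in wild-type cytosol but raises it in NahG cytosol, even though resting ratios look similar. The NahG minimum would be falsely high, making those plants appear less oxidised. DTT is acceptable as a minimum only when it clearly lowers the ratio against mock in every group compared, and NahG is known to fail. He should drop the percentages, keep the imaging settings identical, and compare both genotypes using F488/F405 divided by the mean of water-treated wild type.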